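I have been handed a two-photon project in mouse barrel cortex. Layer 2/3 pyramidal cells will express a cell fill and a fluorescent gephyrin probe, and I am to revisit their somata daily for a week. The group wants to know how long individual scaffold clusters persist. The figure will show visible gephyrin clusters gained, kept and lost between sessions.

Gephyrin on these cell bodies makes me pause, because it undercounts inhibitory synapses there. Something like a fifth to a third show none that can be detected. Results vary between labs, so if I needed a synapse total I would check my own tissue, identifying synapses by presynaptic markers and GABA-A receptors before scoring gephyrin.

But what goes in this figure? It shows visible clusters and their lifetimes. A synapse with no detectable cluster was never part of that population, whatever the reason it stays dark. Nothing in the question depends on finding every synapse, so the probe measures just what we want.

I need the usual precautions. I will keep imaging settings and detection criteria constant, register the stacks with the cell fill, and search every plane so that a small shift does not look like a disappearance. I will score with the dates hidden and summarize by mouse. Then I will report gains, losses and persistence of detectable gephyrin clusters. The project can go ahead as designed.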